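The fluorescent protein roGFP is used to measure how oxidizing a cell is, relative to the sensor's own midpoint voltage. Fusing an enzyme to it can lower that midpoint, possibly through strain. Keeping the unfused value then pushes every result toward the oxidizing side.

A calibration makes a modified thing look like its unmodified ancestor.

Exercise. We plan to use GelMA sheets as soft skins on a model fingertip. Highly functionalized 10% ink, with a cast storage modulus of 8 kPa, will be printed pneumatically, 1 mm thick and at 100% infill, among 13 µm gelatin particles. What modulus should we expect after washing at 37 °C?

Solution. The given value was obtained on another form of the material, and estimates anchored to it will stay too near it. The casting stands for the unfused sensor, and bath printing for the modification, which probably leaves pores where particles melt. A routine threefold correction gives about 2.7 kPa, and would have us design for skins much firmer than we get.

The true size must be learned by measurement. Such prints can be over 16 times softer than castings, with roughly double the swelling. Divide by 15–20 and answer about 0.5 kPa, possibly less, as an order-of-magnitude estimate. Then replace it with measurements from three print batches, tested beside castings at 37 °C.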